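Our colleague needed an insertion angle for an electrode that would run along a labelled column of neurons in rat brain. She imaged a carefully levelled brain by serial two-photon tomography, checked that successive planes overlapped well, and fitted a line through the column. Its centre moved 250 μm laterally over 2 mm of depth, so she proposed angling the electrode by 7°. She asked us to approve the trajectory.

First image a brain embedded with fluorescent spheres, roughly 90 μm wide, that each cross several sections. Their centres should coincide at every depth. Fit all plane offsets jointly to the centre mismatches, then recalculate the angle as arctan[(Δy − Δd)/Δz], where Δd is the offset change along the column.

Her entire 250 μm could be drift, which can accumulate along one axis while neighbouring planes overlap well. Tissue alone cannot settle this, and drift is poorly documented across instruments, so she must measure hers before we approve the trajectory.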